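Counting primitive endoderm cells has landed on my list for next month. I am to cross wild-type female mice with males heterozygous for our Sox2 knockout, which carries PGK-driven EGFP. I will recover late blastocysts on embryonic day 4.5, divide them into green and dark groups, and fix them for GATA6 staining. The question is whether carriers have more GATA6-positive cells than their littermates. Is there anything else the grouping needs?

Colour would mislead me if I sorted while carriers were still faint. In this mouse line, the paternal PGK-EGFP is weak until the blastocyst stage, so a dish of dark morulae would include carriers. My embryos will be late blastocysts, however, and by then the weak period is over, whatever causes it. Ordinary fluorescence sorting is appropriate, and I have no reason to add a genotyping pilot. I will take the green embryos as carriers and the dark ones as wild-type controls, stain both groups together, and compare the counts.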